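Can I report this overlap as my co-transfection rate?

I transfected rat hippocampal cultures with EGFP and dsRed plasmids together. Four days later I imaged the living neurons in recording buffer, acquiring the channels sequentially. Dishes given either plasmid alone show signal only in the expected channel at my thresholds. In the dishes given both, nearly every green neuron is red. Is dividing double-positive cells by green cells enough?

Dividing double-positive cells by green cells is the standard calculation, and its weakness is that it trusts red to mean dsRed. That can fail after immunostaining, since certain rabbit anti-RFP antibodies also bind EGFP and make EGFP-only cells look double-labeled.

You imaged living neurons by their own fluorescence, so there was no antibody to cross-react. Your single-plasmid dishes also cover bleed-through. Go ahead with your existing thresholds, calculate the ratio for each dish, and report it as the percentage of EGFP-positive neurons with detectable dsRed.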